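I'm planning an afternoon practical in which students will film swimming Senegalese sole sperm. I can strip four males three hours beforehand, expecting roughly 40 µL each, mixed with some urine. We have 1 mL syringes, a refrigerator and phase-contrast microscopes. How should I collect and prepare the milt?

Your cells will come out alongside something that can act on them, and then have to wait. Such mixtures keep changing until they are stabilised. Platelets in citrated blood, for instance, clump progressively on a mixer, so late counts read low.

Here urine probably sets sperm off prematurely. Even a few minutes undiluted costs motility and storage life, so your students could be left with little to film.

You can't realistically exclude urine, so dilute inside the syringe. Before touching a fish, load 160 µL of modified Leibovitz extender, right at the tip. Draw in each drop as it appears, contaminated or not, and mix gently. Only then read the volume and top up to four parts extender per part milt. Keep it at 4 °C, and retest just before class by activating 1 µL in 20 µL of seawater.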